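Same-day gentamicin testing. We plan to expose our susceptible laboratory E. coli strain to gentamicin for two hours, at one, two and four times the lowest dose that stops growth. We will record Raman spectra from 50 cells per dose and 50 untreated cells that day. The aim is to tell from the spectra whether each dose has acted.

1. Remove background, normalise and subtract the untreated mean to isolate each cell's change.
2. Before averaging, plot each dose's cells with controls on the first two principal components. Gentamicin shifts susceptible laboratory E. coli cells in opposite directions and leaves some unchanged, so means understate the response.
3. If cells spread one way with a clear mean, average.
4. If they spread both ways, try a radial-kernel support vector machine, trained on untreated versus inhibited cells, and take five-cell majority votes.
5. Voting has no proven advantage, so compare it with averaging on days excluded from training and adopt the more accurate.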